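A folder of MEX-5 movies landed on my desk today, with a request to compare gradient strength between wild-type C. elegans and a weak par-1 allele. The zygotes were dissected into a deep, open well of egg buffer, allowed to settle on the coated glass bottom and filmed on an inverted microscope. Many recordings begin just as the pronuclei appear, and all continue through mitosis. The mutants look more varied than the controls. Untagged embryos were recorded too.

Blaming that variation on the early starts would throw away good movies and might hide a real feature of the allele. Starting young is a concern when a coverslip presses a weakly polarizing zygote against a pad during polarity establishment. With that kind of mount, I would keep only embryos that had reached maternal pronuclear migration before the pressure began. These embryos lay in an open well with only buffer above them. Nothing pressed on them, so I have no reason to impose that cutoff.

I'll do the ordinary analysis, including the early starters. For each movie I'll take the midplane at nuclear envelope breakdown, since mixing stages could confuse a fading gradient with a genotype difference. I'll average a wide band down the long axis and read fixed front and rear windows, defined as fractions of embryo length. After subtracting the untagged background from both, I'll divide front by rear. Then I'll show every embryo's ratio and report both the mean and the spread for each genotype.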